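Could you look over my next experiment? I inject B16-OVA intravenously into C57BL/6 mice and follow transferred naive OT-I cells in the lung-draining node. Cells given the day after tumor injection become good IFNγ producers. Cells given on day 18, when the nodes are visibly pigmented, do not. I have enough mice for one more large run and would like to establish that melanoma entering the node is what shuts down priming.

Repeating the early and late transfers is the usual choice, but it confounds invasion with time since injection. Your early success is probably an injection artifact. Expect even small, stable nodules to activate T cells in clear nodes while generating few IFNγ producers.

The essential addition is a transfer around day 7, using both your line and a stable, noninvasive counterpart, since yours may invade before harvest. Retain day 18, add unchallenged recipients, and treat day 1 as a positive control.

For every group, read CD69 at 24 hours. Five days after transfer, use parallel mice for dye dilution and IFNγ after five hours of peptide restimulation. Check IL-4, IL-5, IL-9, IL-10 and IL-17 for other fates. Verify node status at transfer and harvest by calibrated melanoma-transcript qPCR, backed by culture.

Activation and division without these cytokines in persistently clear nodes would indicate incomplete differentiation without invasion. The same result with the stable line would make progressive growth unnecessary too. Findings differ between labs, so let these groups settle it for your model.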